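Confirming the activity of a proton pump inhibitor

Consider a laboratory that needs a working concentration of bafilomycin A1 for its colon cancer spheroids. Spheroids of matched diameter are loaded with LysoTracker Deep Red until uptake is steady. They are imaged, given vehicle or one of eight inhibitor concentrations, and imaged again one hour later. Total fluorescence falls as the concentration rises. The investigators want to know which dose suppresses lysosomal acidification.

The exposure lasts only one hour, which is too short for differences in growth or killing to change the amount of living tissue appreciably. After days of drug treatment, total Deep Red fluorescence generally serves as a viability measure, since the dye labels a spheroid's living outer layers and both arrest and death leave less tissue to label. These spheroids have had no time to diverge in that way. The conventional interpretation therefore applies: the dye accumulates in acidic compartments, and its loss reports that they have become less acidic.

The analysis is routine. First, confirm that both sets of images were collected with identical settings and contain no saturated pixels. The dye concentration in the medium should also have stayed constant during dosing, because dilution alone can release the probe.

Next, outline each spheroid, subtract the local background, and sum the fluorescence inside the outline. Divide the one-hour total by the same spheroid's starting total. Divide this ratio by the average ratio for vehicle wells, which corrects for bleaching and drift in uptake.

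Then plot the normalized values against the logarithm of concentration and fit a descending sigmoid. The EC50 is the concentration halfway between the upper and lower plateaus. For a working dose, take the lowest concentration that reaches the lower plateau, extending the series if no plateau appears. Wells given ammonium chloride, which neutralizes acidic compartments by another mechanism, provide a useful reference for that floor.

Finally, repeat the measurement with an independent batch and report the result as loss of acidotropic staining at one hour. LysoTracker does not give an absolute pH, and the measurement chiefly describes the outer cells that took up the dye. Within those bounds, the curve answers the investigators' question directly.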